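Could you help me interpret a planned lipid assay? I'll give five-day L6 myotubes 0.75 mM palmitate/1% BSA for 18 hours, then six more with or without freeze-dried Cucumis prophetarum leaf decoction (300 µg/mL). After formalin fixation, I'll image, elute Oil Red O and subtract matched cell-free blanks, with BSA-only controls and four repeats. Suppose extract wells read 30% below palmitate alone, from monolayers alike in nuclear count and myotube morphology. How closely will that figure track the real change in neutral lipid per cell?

I'll start with what the treatments might do besides changing lipid. Palmitate at roughly five molecules per albumin stresses myotubes, and a Cucumis decoction may contain cucurbitacins that disrupt actin. But explaining this drop by toxicity would require losing roughly a third of the stained material, which is hard to square with matching nuclear counts and morphology.

Next I consider the staining steps. Formalin retains droplets, while the dye's solvent and the washes can remove a little lipid, though similarly in both arms. Oil Red O also sticks to plastic, and extract pigments could linger there, but washing and matched blanks cover those. Pigment retained by cells would raise the reading, so it wouldn't create a fall.

What the blanks miss is dye held nonspecifically by the cells, which matters more in myotubes than in adipocytes. If that were roughly 10 to 25% of the palmitate signal, a measured 30% drop would mean a true one of about 33 to 40%. That shifts the size modestly, and the BSA-only wells and images will help bound it.

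I'd expect your figure to track the real change reasonably well: roughly a third less stainable neutral lipid per cell, perhaps slightly understated. I'd report the BSA-only value alongside it, since the fraction of palmitate-induced excess removed will be larger.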